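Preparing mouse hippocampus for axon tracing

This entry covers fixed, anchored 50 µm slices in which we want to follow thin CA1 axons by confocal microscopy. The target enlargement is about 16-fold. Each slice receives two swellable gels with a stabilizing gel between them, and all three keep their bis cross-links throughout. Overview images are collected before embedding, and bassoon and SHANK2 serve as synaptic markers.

Quench each of the first two gels before adding more monomer. Otherwise, their dangling vinyl groups, which survive washing, can tie successive networks together and hinder even expansion.

1. Cast with about 0.075% bis, denature, and expand approximately fourfold in water to provide the initial enlargement.
2. Incubate in monomer-free water with 0.2% APS and 0.2% TEMED for 2.5 hours at 37 °C, agitating gently, so that radicals exhaust the vinyls.
3. Wash in water at 37 °C, then at room temperature, for 30 minutes each, to prevent premature gelation.
4. Immunolabel, re-expand, and cast the uncharged stabilizer, which limits shrinkage in ionic monomer.
5. Repeat steps 2 and 3, because the stabilizer adds new vinyls. Check fluorescence, since radicals can damage dyes.
6. Infiltrate, polymerize and expand the final gel. Measure the factor from landmarks, and check that corrected bassoon–SHANK2 spacing is near 150 nm.
7. When adopting a recipe, compare scale, distortion and axon continuity with an adjacent unquenched slice, because the benefit of quenching alone remains unquantified.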